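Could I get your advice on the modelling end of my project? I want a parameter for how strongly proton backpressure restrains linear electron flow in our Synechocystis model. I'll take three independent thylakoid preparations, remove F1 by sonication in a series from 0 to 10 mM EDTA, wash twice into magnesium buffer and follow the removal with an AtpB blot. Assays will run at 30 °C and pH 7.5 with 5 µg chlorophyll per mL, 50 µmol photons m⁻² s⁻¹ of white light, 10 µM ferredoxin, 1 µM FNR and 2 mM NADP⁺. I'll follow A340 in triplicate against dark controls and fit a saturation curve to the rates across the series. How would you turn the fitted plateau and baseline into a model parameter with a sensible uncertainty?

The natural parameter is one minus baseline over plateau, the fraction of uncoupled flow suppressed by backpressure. That reading assumes the treatment changes nothing except proton escape. What else could come off under conditions chosen to detach a surface protein complex? Synechocystis gathers much of its light with phycobilisomes, which also sit on the membrane surface. They contain no chlorophyll, so neither matching chlorophyll nor blotting AtpB would reveal their loss. At your modest light level, losing antennae should slow electron flow. The plateau could therefore reflect uncoupling offset by poorer light capture and understate backpressure, although I cannot say by how much.

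I would obtain the parameter without stripping. Split each unstripped preparation and assay it at your planned irradiance with solvent or with FCCP, titrated to the lowest dose giving maximal stimulation. Both halves then carry the same antennae. Average the triplicates and calculate one log ratio of coupled to uncoupled rate per preparation. Take their mean with 4.30 standard errors either side for a 95% interval, and convert each value using one minus its exponential.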